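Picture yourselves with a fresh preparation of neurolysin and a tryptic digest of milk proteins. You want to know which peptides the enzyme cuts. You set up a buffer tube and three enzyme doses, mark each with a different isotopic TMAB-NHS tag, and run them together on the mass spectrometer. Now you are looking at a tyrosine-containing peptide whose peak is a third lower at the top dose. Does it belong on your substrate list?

You cannot tell, because the labeling alone could have done that. Impurities in these reagents can iodinate tyrosine and histidine and cyanylate cysteine, and each tag is its own preparation. So search for those side products. Then, whether or not you find them, take every peptide with any of those three residues out of your quantification. Yes, the unmodified form goes too, since that is the peak that lost material. Your batches might be clean, but first tag identical untreated aliquots and show me equal channels with negligible side products.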